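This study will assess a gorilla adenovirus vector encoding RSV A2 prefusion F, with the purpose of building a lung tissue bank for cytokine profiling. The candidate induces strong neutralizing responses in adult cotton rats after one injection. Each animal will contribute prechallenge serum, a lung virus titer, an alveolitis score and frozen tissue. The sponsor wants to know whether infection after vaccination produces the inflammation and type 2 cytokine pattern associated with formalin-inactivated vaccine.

The primary population will be animals with both vaccine-induced antibodies and culturable lung virus. A potent vector protects nearly all seroconverters against its matched strain. Increasing that inoculum tenfold does little to change this and tends to raise background alveolitis. We will therefore combine a mismatched challenge with marginal vaccination, since neither is expected to suffice alone.

1. Animals will receive 10⁵ pfu of RSV B Wash 18537 seven weeks after vaccination. Lungs will be collected five days later.

2. A pilot will space vaccine doses two- to threefold apart, spanning and extending beyond 2×10⁵ to 6×10⁵ particles. That range derives from one Ad26 vaccine and may not transfer to this vector. We will select a dose at which roughly three quarters seroconvert and record the fraction that are both seropositive and infected.

3. Enrollment at that dose will equal the required primary population divided by this fraction, plus a margin. For example, a target of 18 at a fraction of 0.3 would require 60 before allowing for losses.

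4. Smaller groups will receive protective doses, because enhanced pathology can occur without culturable virus. Controls will receive formalin-inactivated vaccine, mock vaccination or prior infection.

5. Either binding or neutralizing antibody before challenge will count as seropositivity. Vaccinees will be classified as seronegative and infected, seropositive and infected, or seropositive and protected.

6. The experiment will be valid only if formalin-inactivated vaccine produces significantly more alveolitis than both negative controls.

7. Alveolitis and cytokine expression in each class will be compared with all three controls. Classes will not be pooled, since this could conceal a modest increase confined to the primary population. Any excess over the negative controls will be reported, even if it lies far below the positive control.

Conclusions will apply to adult cotton rats. A favorable outcome will not exclude risk in infants.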